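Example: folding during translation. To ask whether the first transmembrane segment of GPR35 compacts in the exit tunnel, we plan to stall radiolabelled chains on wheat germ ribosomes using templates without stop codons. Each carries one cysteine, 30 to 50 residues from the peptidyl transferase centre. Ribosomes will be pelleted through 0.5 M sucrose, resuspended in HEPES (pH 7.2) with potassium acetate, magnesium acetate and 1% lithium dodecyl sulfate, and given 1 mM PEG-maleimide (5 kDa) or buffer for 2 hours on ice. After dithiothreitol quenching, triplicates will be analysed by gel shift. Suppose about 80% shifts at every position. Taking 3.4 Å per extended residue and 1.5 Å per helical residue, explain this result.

The uniform 80% shift says nothing about compaction, because the lithium dodecyl sulfate denatures the ribosomes before labelling.

The assay depends on an intact tunnel, roughly 100 Å long, excluding bulky PEG-maleimide. An extended chain would place cysteines 30 to 50 residues away at about 102 to 170 Å, at or beyond the exit. A fully helical chain would place them at 45 to 75 Å, where they would be protected. Labelling everywhere therefore seems to indicate an extended chain.

Could the reagent have reached cysteines that should be buried? A 5 kDa PEG penetrates an intact tunnel poorly, but 1% dodecyl sulfate dismantles that tunnel and stays soluble and active on ice. Every cysteine becomes accessible, whatever its original conformation, and 80% simply reflects the labelling ceiling.

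Repeat the labelling without detergent, retaining magnesium, and quench before denaturing. Include a cysteine about 15 residues from the peptidyl transferase centre to confirm protection, and use the detergent-treated samples as the maximum-labelling control.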